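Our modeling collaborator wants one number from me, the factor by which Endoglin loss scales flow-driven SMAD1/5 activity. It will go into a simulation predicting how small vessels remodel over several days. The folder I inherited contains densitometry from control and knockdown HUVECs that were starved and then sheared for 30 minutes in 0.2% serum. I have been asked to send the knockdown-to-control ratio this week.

If I send that ratio, the simulation could move SMAD activity in the wrong direction. It describes freshly stimulated cells with little BMP9, while the simulated vessels spend days in flowing blood. I expect a ratio below one in the inherited conditions, near one after 30 minutes in 20% serum, and above one after 24 hours in 20%.

So I need new lysates from confluent monolayers maintained in full growth medium with 20% serum and never starved. I will take both time points at 1 and 30 dyn/cm², stepping up slowly for the long high-shear slides, and give static slides the same medium. Within each condition, I will divide normalized pSMAD1/5 in knockdown by that in control.

The 24-hour ratios are the relevant inputs for remodeling, provided that my high-shear controls have aligned, gained KLF2 and lowered pSMAD1/5 relative to low shear. The early ratios describe flow onset, and the old ratio belongs in a ligand-deficiency scenario.

I will mark all of these as culture estimates that await checking in vessels. Extending them past one day is a further assumption, which longer runs could test.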